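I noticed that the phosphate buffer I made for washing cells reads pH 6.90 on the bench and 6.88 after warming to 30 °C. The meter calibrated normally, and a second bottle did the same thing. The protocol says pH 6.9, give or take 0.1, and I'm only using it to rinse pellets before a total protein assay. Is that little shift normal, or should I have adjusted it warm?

That shift is normal, and there was no need to adjust the buffer warm. The relevant pKa of phosphate falls by roughly 0.002 to 0.003 units per degree around room temperature, so warming from the bench to 30 °C should lower the pH by about the 0.02 you saw. Both readings are comfortably within your protocol's range, and the difference won't affect your pellets or protein assay. Use both bottles as they are, and keep adjusting future batches at room temperature.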